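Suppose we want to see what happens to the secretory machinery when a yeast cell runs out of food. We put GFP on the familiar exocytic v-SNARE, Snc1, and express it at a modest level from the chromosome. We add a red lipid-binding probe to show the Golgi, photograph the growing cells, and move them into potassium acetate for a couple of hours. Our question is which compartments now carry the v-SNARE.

The modest expression level is what should catch your attention. The textbook picture of Snc1 glowing around the bud comes largely from overexpression. At low levels it is faint, and in acetate it becomes a haze in almost every cell. You might decide that no compartment carries a v-SNARE. Yet its paralog, Snc2, stays bright on a few enlarged pieces of the trans-Golgi network. We do not know why they differ.

Your red probe can reinforce the mistake. If it binds PI4P, it lets go as starvation depletes that lipid, and the Golgi seems to disappear too.

So give Snc2 one N-terminal GFP, at its own locus under the SED5 promoter. Identify the compartment with something anchored through the membrane, such as Drs2-3xmCherry or N-terminally tagged Tlg2. Look during growth, then early and late in starvation. Always ask how many cells have spots in each color before asking whether the spots coincide.

This advice has a narrow base of one background and one medium. If you change the stress or promoter, compare both paralogs yourself.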